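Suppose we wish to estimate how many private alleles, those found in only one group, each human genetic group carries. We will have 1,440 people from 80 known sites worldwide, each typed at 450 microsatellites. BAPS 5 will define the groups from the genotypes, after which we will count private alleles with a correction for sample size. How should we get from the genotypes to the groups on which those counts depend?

Start with how the genotypes arise. People inherit alleles from populations with differing allele frequencies, and people sampled at one site tend to share a population. A good grouping of sites should therefore be a fairly good grouping of people.

BAPS scores a partition S by its log marginal likelihood, L(S) = log p(genotypes | S). For fixed individuals, loci and model, L depends only on who is grouped with whom. Under the default uniform prior, a higher L means a more probable partition.

Now let B be the best partition found by clustering whole sites. It is also a partition of individuals. Whenever the ceiling K is at least the number of clusters in B, it follows that

maximum L over individual partitions ≥ L(B).

Any individual search ending below L(B) has thus missed the optimum, although reaching L(B) does not prove that the optimum has been found.

In large, worldwide human microsatellite data, BAPS 5 does fall short at modest K, and about half the clusters can be lost. Setting K a little above the expected number is therefore inadequate. The error passes straight into our counts, since a group merged with its neighbour gets no estimate of its own, and its private alleles are credited to the mixture.

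The procedure follows from the inequality.

1. Cluster the sites ten times at K = 30, and record the best partition B and its score.

2. Cluster individuals starting from B at K = 30, since freeing them from their sites can increase L.

3. If the implementation cannot start from B, raise K into the high hundreds, passing 1,440 / 2 = 720 if required. Track L, because the cluster count rises before the score catches up.

4. Once the best individual partition satisfies L(S) ≥ L(B), use its groups to count the private alleles.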